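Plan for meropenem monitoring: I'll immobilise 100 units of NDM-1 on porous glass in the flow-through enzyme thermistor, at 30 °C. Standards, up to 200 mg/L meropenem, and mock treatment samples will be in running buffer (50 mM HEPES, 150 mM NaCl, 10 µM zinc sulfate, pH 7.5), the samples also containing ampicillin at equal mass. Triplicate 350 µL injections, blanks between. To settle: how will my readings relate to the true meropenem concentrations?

The thermistor registers heat from anything the enzyme hydrolyses. Co-administered fosfomycin or amikacin would not be substrates, since neither has a β-lactam ring, and neither is in these samples anyway. Ampicillin is present, however, and NDM-1 hydrolyses it readily.

The molar masses are about 349 g/mol for ampicillin and 383 g/mol for meropenem, so equal mass gives about 1.1 ampicillin molecules per meropenem molecule. With 100 units of enzyme, both should be largely converted, and opening either ring releases a broadly comparable amount of heat. The contributions will merge into one peak, which triplicates and blanks cannot separate. At the highest concentrations, the combined load may also exceed the linear range.

An ampicillin-only series will establish its exact contribution, but measuring meropenem in unknown mixtures will need a separation such as HPLC, or an independent ampicillin measurement.

Against meropenem-only standards, my readings will be reproducible but too high, at roughly twice the true concentration, because they report total hydrolysable β-lactam.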